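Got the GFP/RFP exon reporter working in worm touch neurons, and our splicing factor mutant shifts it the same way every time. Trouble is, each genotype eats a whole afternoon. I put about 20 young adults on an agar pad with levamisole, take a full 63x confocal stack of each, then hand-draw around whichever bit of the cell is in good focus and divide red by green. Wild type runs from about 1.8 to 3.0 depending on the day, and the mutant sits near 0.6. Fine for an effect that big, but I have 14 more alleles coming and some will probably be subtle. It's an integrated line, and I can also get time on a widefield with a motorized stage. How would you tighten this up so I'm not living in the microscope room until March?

I'd move to the widefield, measure only cell bodies, and normalize to same-day wild type. Your day-to-day drift is what would hide a subtle allele.

- Mount 30 to 40 adults, picked as L4s the day before and grown at 20°C, with several genotypes on separate pads. Keep time in levamisole consistent and under 30 minutes.
- Mark positions, then let the stage collect both channels at 20x, about seven planes 2 µm apart. Stick to one neuron, such as PLM, which sits clear of most gut autofluorescence.
- Warm up the lamp and fix exposures, leaving headroom against saturation. Flat-field correct both channels.
- Have a Fiji macro sum the planes, segment the soma on red plus green, subtract local background, and apply the same mask to both colors. Check the outlines blind. Leave out the processes, since even soluble reporters need not give one ratio throughout a neuron, and mixing regions could add scatter.
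- Take one log2 ratio per worm and subtract that day's wild-type mean. Run three independent days and treat those as your replicates.

Pilot it with wild type, your known mutant, and a second wild-type plate scored blind, which gives you a feel for the noise. Expect roughly 15 to 20 minutes per genotype once it's running. If the widefield signal is too weak, take short confocal stacks of just the soma. Retest borderline alleles that way too, and confirm hits by RT-PCR of the reporter.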